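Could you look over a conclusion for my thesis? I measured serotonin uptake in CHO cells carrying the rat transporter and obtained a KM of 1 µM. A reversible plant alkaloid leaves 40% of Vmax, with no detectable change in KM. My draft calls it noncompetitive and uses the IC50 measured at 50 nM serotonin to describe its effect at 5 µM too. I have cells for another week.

Your curves arise from a protein whose conformation depends on how much serotonin you supply. At 50 nM it mostly waits facing outward. At 5 µM it piles up facing inward, behind the slow potassium-bound return. An alkaloid that binds both forms but favors the second can gain about threefold in potency, with a KM drop too small for noisy fits to resolve.

Spend the week on complete inhibition curves at 0.05, 1 and 5 µM serotonin, run together. Stay within linear uptake and preincubate exactly as before.

Calculate IC50(0.05)/IC50(5) with confidence limits. Tight limits around 1 support your draft, whereas limits wholly above 1 indicate a lean toward uncompetitive inhibition.

Next, obtain the resting and saturated constants, Kic and Kiu, from 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). Your inhibited KM should be 0.4 + 0.6 × Kiu/Kic times control. If its interval covers both that and no change, it never distinguished the mechanisms.

Threefold is a guide from limited evidence, so quote your own ratio. Meanwhile, write "apparently noncompetitive."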